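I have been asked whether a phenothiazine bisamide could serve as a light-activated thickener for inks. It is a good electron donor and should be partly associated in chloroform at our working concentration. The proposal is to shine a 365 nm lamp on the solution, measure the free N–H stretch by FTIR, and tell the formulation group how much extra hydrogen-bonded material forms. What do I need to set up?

A good donor is easy to oxidise, so I have to ask what else could shrink that band. Alkyl triarylamine trisamides in chloroform photo-oxidise and gain roughly 20 percentage points of apparent bonding, which need not be assembly at all. Our compound has a different core and might escape this, but I should check.

I will divide one solution, illuminate one portion and wrap the other in foil. Straight afterwards I will take FTIR and UV-Vis-NIR spectra of both, matched in age and temperature. The warning is extra free N–H loss together with new product bands. For the trisamides these lie near 3200 and 1566 cm⁻¹ and 820 nm, whereas normal stacks absorb near 3290 and 1655 cm⁻¹. I must allow for other positions with phenothiazine. Seeing whether new bands grow alongside the EPR signal should help me assign them.

For each portion I will calculate α = 1 − A/A₀, with A the free N–H area and A₀ the area for fully dissociated neutral compound at equal concentration and path length. This counts every missing N–H as bonded, so in an oxidised sample it is only a ceiling.

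Could I subtract the radicals? No. The trisamides lose half their neutral ultraviolet band with only about 5% radicals detected. Maybe each radical cation perturbs several neutral neighbours, or maybe EPR misses some reacted molecules. I needn't settle that, since either way the count doesn't give me oxidation's share of the loss, and the ceiling stands.

If there are no product bands and the stack bands grow to match the loss, I will give the usual estimate. Otherwise, with oxidation present, I will quote the dark value and "no more than Y% after exposure". Small-angle scattering can overlook small clusters, but it suits the large, lasting structures a thickener needs. I will book it now and recommend an oxidised sample only if it shows them.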